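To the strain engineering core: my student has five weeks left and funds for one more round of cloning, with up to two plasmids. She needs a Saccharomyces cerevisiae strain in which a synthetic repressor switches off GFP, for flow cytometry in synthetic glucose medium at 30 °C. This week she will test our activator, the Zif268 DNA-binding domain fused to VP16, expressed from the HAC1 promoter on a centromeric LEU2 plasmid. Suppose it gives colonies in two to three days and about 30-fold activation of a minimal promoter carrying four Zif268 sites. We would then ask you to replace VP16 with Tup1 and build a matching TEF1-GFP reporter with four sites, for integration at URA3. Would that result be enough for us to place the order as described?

Thirty-fold activation would tell me that the fusion is expressed, reaches the nucleus and binds its sites. That disposes of my doubt about the HAC1 promoter, whose well-known translational block depends on the HAC1 intron anyway. The centromeric plasmid and integration at URA3 are routine, and Tup1 represses when tethered to DNA in glucose.

But I would be carrying a result from an activator on a silent promoter over to a repressor on a very strong one. Occasional binding can give large activation over a low background, whereas switching off TEF1 probably needs sustained occupancy and well-placed sites. The pilot tests neither, so weak repression remains a real risk.

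Do the healthy colonies at least establish safety? They do so only for VP16. Zif268 recognises about nine bases and tolerates mismatches, so I expect it to bind native sites in a 12 Mb genome. Turning a neighbouring gene up is often harmless, while turning an essential one down may not be. I cannot predict that the Tup1 fusion will be toxic, but normal growth with the activator would not exclude it, and she has no second round in which to recover.

An inducible promoter could limit toxicity, but would leave the TEF1 problem untouched. Building two repressors would leave no plasmid for the reporter. Since her goal does not require Zif268, I can spend the same two plasmids on a pairing that depends less on extrapolation. LexA has a longer operator, and LexA-Tup1 repression of a CYC1 promoter with upstream operators is standard yeast genetics. CYC1 is dimmer in glucose than TEF1, but a bright GFP should leave a measurable range.

So no, I would not order it as described, even with that result. I would order LexA-Tup1 under the ADH1 promoter on the centromeric LEU2 plasmid, and a bright GFP reporter for URA3 with four lexA operators upstream of a CYC1 promoter that retains its activating sequences. She should compare it with the same integrant carrying an existing empty LEU2 vector. I am fairly confident of clear repression, though less sure of a fall all the way to autofluorescence.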